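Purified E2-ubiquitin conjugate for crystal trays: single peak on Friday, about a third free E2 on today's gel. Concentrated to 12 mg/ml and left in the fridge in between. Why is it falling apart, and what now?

Most likely the linkage is hydrolysing, assuming it's a thioester or a serine oxyester. Both can decay over a weekend at 4 °C, especially above neutral pH. A thioester also discharges onto DTT, Tris or protein lysines, and any E3 speeds things up.

Run unboiled samples in nonreducing buffer, alongside a reduced lane, and repeat the size exclusion on a little stock. If it's still one conjugate peak, gel preparation caused the loss. Otherwise:

- For crystallography, I'd remake it as an isopeptide conjugate, with the catalytic cysteine mutated to lysine. Start with about 100 to 200 µM E2, a modest excess of ubiquitin, 1 to 2 µM E1 and 3 to 5 mM MgATP, at pH 9.5 to 10 and 35 °C overnight. Test on a small scale, then purify into neutral buffer.
- If your E2 won't tolerate that, use the oxyester near pH 6 and set trays the day you purify, or try a disulfide link to ubiquitin G76C, which is a less faithful mimic.
- If it's already an isopeptide, suspect a contaminating protease or deubiquitinase. Check the products by intact mass and add an ion exchange step.

I wouldn't set trays with a degraded batch, since even repurified material will keep decaying in the drops. Next time, flash-freeze small aliquots straight after concentrating.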